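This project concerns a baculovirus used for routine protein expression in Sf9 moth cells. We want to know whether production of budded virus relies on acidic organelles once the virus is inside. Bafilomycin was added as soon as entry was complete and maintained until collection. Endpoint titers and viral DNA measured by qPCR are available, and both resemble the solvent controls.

A quick verdict of "acidification is unnecessary" would wrongly assume that a long exposure tests every stage it covers. An inhibitor can spare yield when given early yet depress it sharply when first given during exponential growth. Matching DNA and titer results offer no protection, because they share a schedule. Evidence for this behavior is narrow and comes from an unrelated virus, so we will check it directly.

We will first chart a synchronized, single-cycle infection. Parallel cultures will then begin an identical dose just after entry, shortly before the steep increase, halfway up, at the top and on the plateau. If DNA and titer climb at different times, closely spaced additions will cover both. Solvent controls will be handled identically, with one common harvest.

For each start, we will calculate log10(treated/control) for both readouts. Samples taken at dosing will separate stalled production from loss of existing material.

Any inhibition will be retested with a mechanistically different inhibitor, alongside organelle pH measurements. A negative conclusion will require unchanged yields at every start, with neutralization confirmed.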